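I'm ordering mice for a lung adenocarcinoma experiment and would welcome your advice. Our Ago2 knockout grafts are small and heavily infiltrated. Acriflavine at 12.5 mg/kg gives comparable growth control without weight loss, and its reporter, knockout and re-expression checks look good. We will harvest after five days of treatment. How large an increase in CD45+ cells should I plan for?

Plan for a possible fall to about half of vehicle levels. Acriflavine also inhibits topoisomerases and may harm dividing leukocytes, which your checks would miss. That explanation is unproven and laboratories disagree on the effect, so measure CD45+ cells per milligram and use a two-sided test. Order Rag2-deficient mice too, and compare intervention-to-control volume ratios in both hosts. Expect the knockout's ratio to approach 1 without T and B cells, while the drug's may stay low. If either infiltration or immune dependence differs, rest your immune claims on the knockout.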